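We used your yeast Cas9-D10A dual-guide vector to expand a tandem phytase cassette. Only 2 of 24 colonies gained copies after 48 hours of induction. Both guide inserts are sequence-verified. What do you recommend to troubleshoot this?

The likeliest problem is too few divisions during induction, because expansion depends on replication forks meeting the nick. Repeat for four to six days, diluting about 1:100 daily into fresh selective medium with inducer. Include an uninduced control and follow the pools by qPCR before picking colonies.

If copy number stays flat, check these in order:

1. Induction may be weak. Check Cas9 by western blot. For a galactose-driven promoter, pregrow in 2% raffinose and induce with 2% galactose without glucose, confirming that your strain grows on it.
2. The guides may be inactive or poorly placed. Both should nick unique sequence just outside the array, since internal nicks encourage contraction. Test each with cutting Cas9, where heavy killing indicates activity. Strand and fork direction also matter, so try two or three alternatives per side, covering both strands.
3. Both nicks may be strong, which can limit or even stall expansion. This depends on the pair, so compare copy gain with each D10A guide alone and together. If both work alone but the pair does little better or worse, keep the stronger and try a moderate or weak partner.
4. Phytase expression may penalize expanded cells. If your two positives grow slowly or lose copies, repress the cassette during expansion or use a weaker promoter.

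Also confirm that the parent still has at least two directly repeated copies, because a single copy gives this mechanism little to work with.

Meanwhile, freeze your two positives and reinduce them. Longer arrays generally expand more readily, so they may be your quickest route to a useful strain.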